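Ten millimolar magnesium is standard for the repair enzyme APE1, and in it the enzyme readily cuts DNA where a base is missing. Attach a peptide there and the site looks resistant. But lower the magnesium, acidify slightly, and it is slowly cut. Nobody knows why.

Now take fungal glutathione transferases cleaving a fluorescent test ester. Add their normal partner, glutathione, and some speed up while others fall silent, probably because it crowds out the ester. In both stories, the standard mixture decides who appears active. Keep that in mind for this job.

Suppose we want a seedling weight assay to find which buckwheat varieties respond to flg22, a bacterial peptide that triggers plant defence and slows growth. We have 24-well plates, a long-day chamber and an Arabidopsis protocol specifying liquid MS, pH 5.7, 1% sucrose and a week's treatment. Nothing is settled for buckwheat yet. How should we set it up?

We have new candidates and a ready-made mixture, and if we simply adopt it, any that work best elsewhere will be sold short. The varieties are our enzymes, and the medium is our buffer. Which ingredient is our magnesium? Enzymology can't say, but poppy offers a lead. There, sucrose medium can hide the growth inhibition that Arabidopsis still displays. The mechanism is untested, and buckwheat may differ, but we risk writing off varieties that respond.

So begin with four groups per variety: no sucrose or 1%, each with water or 5 µM flg22. Hold the salts and medium replacement constant. Weigh at least eight seedlings per group, calculate inhibition against controls in the same medium, and do it all again. If sucrose-free medium gives healthy controls and reproducible inhibition, screen in that, and call no variety insensitive from sugared wells alone.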